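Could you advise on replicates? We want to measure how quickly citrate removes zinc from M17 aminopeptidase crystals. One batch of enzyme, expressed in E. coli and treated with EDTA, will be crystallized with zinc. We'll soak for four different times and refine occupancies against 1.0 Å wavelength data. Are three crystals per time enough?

Batch variation needn't trouble you, since everything comes from one preparation. But every replicate shares an unverified constant, and fitting transfers a constant's error into the answer. In electron resonance work, likewise, an overly broad imposed line width probably inflates fitted hopping rates.

Your constant is the element. If it's manganese, every occupancy will read about a fifth too low, and you'll be timing the wrong metal's departure, however many crystals you use.

These enzymes can retain host manganese at both sites after EDTA and crystallization with zinc, while showing convincing anomalous peaks at your wavelength. Three crystals is a reasonable start, but first take one without citrate, back-soak it briefly, and record its fluorescence. Collect at 0.98 and 1.305 Å, spanning the zinc edge. Expect the second peak to be about 0.2 times the first for zinc, or 1.6 times for manganese. Refine the series with the supported element.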